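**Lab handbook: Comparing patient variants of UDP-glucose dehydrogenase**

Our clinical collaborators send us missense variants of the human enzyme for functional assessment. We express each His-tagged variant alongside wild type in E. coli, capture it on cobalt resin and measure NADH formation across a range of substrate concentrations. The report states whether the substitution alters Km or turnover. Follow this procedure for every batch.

1. Test each variant's tolerance of pH 9.2, because substitutions can reduce stability.
2. Before elution, wash with glycerol-free **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak passes. This removes host UDP-4-keto-xylose, an inhibitor that survives ordinary washes and dialysis, causes a lag and inflates Km. Unequal carryover could resemble a mutation's effect.
3. Elute and dialyze away the imidazole. Boil a concentrated aliquot for one minute, cool it and centrifuge it. Supernatant A262 should be near zero; otherwise, wash longer. Gels cannot confirm removal.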